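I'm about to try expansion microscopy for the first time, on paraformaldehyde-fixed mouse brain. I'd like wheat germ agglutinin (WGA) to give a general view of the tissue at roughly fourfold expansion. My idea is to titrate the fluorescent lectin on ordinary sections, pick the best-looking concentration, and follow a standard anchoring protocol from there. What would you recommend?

Judge the stain after expansion. Your titration can't reveal retention, and WGA signal is poorly retained in mouse brain with standard anchoring. You get a brighter image by staining with biotinylated WGA, binding streptavidin acrylamide to it before gelation, and adding a biotin-linked dye afterward.

Not every lab sees the same result, so expand adjacent sections with your method, this method, and this method minus WGA, then image at equal settings. Keep yours if it shows enough. Switch if yours is too dim and this is clearly brighter than both.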